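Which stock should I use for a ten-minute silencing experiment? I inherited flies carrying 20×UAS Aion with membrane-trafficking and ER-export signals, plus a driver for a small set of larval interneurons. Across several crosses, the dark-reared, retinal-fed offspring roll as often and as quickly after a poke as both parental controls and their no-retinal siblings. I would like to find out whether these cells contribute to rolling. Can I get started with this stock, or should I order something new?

Use the stock you have.

A trafficking-enhanced silencer needs less expression than its parent, and a strong vector can disturb behaviour before any activating light. That is why 5×UAS is a sensible start for a new line when the baseline matters. But your retinal-fed larvae, with this driver, already behave like all the relevant controls in the assay you intend to use. The problem is absent, and rebuilding would gain you nothing.

Run the experiment in the usual way.

1. Keep rearing the larvae in darkness on retinal food, with the same temperature and handling as before. Include parental and no-retinal controls in each session.

2. Score rolling before illumination, using the same poke throughout and with the scorer blind to genotype.

3. Give 460 nm light at 0.08 mW/cm² for 30 seconds, treating the controls identically. Dim light is enough because slowly closing channels accumulate in the open state.

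4. Test separate groups immediately, at five minutes and at ten minutes, so that repeated poking does not confuse the time course. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, so about half the opened channels should remain open at ten minutes. Behaviour need not follow that fraction exactly, which is why you measure the last time point.

5. In another group, follow the blue light immediately with 595 nm light at 7 mW/cm², then test rolling. Use a short pilot to find the exposure time that resets your line.

6. Compare each group with controls given the same light at the same times.

If the cells contribute, expect rolling to be clearly reduced throughout the interval and largely restored by the reset. It need not disappear altogether. With your normal baseline, you can read such a reversible drop as the effect of acutely silencing these neurons.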